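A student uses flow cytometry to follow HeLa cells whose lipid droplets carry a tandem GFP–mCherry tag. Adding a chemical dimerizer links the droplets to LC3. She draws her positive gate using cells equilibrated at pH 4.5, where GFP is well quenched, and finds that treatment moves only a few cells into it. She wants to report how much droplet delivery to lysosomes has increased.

Her gate represents fully acidic lysosomes, yet her treatment fills lysosomes with fat.

**Why does that matter?** Lipid loading may weaken acidification, leaving delivered GFP fluorescent, particularly in treated cells. Imposing pH 4.5 conceals this.

**How can she test it?** Evidence is limited, so she should image every condition with a lipid stain and tagged LAMP1, measuring what fraction of enclosed droplets show quenching. If few do, she should quantify delivery by enclosure.

**What might both readouts miss?** Lysosomes can expel cargo. She should check for increased surface LAMP1 and triglyceride in serum-free medium.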